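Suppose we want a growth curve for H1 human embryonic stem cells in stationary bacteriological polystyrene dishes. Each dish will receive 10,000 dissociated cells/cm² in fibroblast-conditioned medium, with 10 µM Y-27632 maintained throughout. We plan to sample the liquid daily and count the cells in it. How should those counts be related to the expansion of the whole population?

The telling detail is continuous Y-27632 in a sparse culture with conditioned medium. Under these conditions H1 cells attach to untreated polystyrene and self-renew mostly singly, their separation probably aided by looser junctions.

Total cells equal floating cells plus attached cells. Sampling the liquid measures only the first term, whereas growth accumulates in the second. Expansion should therefore be calculated as attached cells recovered divided by cells seeded. Because rising density produces small clusters, harvest with trypsin-EDTA every 3–4 days, count, and reseed at 10,000 cells/cm² with the inhibitor still present.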